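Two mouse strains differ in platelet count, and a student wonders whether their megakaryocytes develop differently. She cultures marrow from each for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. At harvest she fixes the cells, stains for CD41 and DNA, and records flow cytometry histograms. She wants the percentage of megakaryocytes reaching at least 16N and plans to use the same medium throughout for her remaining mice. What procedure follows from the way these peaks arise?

Each endomitotic cycle doubles DNA content, so a cell completing k cycles contains 2N × 2^k. Reaching 16N takes three cycles. The histogram therefore records cycling before fixation, and the medium must support that cycling.

Serum becomes a drawback when mature cells are kept alive to form proplatelets, an event largely restricted to G1. For that assay, switching to serum-free medium immediately after gradient enrichment raises the 24-hour yield, seemingly through G1 arrest, even in marrow cells lacking their usual hirudin. This is one laboratory's finding, with mixed results elsewhere, and should be checked in paired wells before adoption.

Here the cells are fixed at harvest, so no proplatelet stage follows. Removing serum earlier could suppress the very doublings being measured. She should keep her complete medium throughout.

After gating single CD41-positive cells and locating the 2N peak with a diploid reference, she calculates:

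High-ploidy percentage = 100 × CD41-positive cells at 16N or above / all CD41-positive cells.

She then compares strains using one value per mouse.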